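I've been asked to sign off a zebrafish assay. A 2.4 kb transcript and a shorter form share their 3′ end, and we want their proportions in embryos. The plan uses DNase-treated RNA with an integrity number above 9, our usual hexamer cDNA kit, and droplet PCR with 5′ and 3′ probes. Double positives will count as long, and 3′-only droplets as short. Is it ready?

Degradation comes to mind first, but the integrity requirement largely covers that. What bothers me is that identity depends on two sites staying together through a conversion. If conversion yields pieces, one long thing gets tallied as several short ones.

Here hexamers would divide a long transcript among separate cDNAs, and its 3′ piece would pass for the short form. I suspect we'd report too little long transcript, though I can't say by how much in embryos.

So I'll change the priming: about 500 ng of RNA, SuperScript IV, and one gene-specific primer just downstream of the 3′ amplicon. Then I'll dilute the cDNA until under 20% of droplets are positive. That can preserve linkage over nearly 3 kb in mammalian RNA, but fish need their own check. Labs disagree, nobody knows why, and even copying inside droplets can make whole RNA look partial. First I'll run a full-length synthetic transcript and compare its Poisson-corrected intact fraction with electrophoresis.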